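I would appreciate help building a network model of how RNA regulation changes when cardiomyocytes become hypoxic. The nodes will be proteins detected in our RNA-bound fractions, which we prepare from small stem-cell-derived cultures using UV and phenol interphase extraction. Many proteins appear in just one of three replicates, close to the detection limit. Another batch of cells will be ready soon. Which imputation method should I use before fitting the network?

Improve the capture first, because imputation would build your network largely on guesses. The gaps probably reflect how little protein UV secures. Give both conditions in the next batch 0.1% formaldehyde at room temperature for 10 minutes, quenching with 125 mM glycine for 5 minutes, which should raise recovery markedly. This has had only limited testing, in HEK293T cells, so confirm RNase-dependent hnRNP C and the absence of H3 and actin. Fit the model to the new data alone. Label its nodes as RNA-associated, and call a hub a direct binder only after a targeted UV experiment supports it.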